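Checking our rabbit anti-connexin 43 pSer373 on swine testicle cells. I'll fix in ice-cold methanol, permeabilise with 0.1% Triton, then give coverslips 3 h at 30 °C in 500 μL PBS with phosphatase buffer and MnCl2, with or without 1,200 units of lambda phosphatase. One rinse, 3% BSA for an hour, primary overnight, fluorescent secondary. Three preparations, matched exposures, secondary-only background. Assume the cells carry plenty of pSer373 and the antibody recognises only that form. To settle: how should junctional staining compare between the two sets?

If this gave you a misleading answer with clean controls, the likeliest story would be that staining persisted and you blamed the antibody when the phosphate had never come off. Neither the mock incubation nor the secondary-only coverslip shows that the enzyme worked. The step I'd look at is the PBS, since phosphate inhibits lambda phosphatase and can tie up some of its manganese. However, 1,200 units represents roughly a micromole per minute on a small test substrate, against probably picomoles to a nanomole of protein-bound phosphate on a coverslip. Fixed protein is a much slower substrate, but you have three hours, and methanol plus Triton should leave the cytoplasmic tail of connexin 43 accessible without crosslinks. Slower or incomplete removal is plausible, while no visible effect is much less likely.

The opposite error would be losing signal because the phosphatase sits on the tail and hides or distorts the epitope. That would require it to occupy most sites through a rinse, an hour in BSA and an overnight incubation with a competing antibody. The enzyme is present at only roughly 0.1 µM and normally binds its substrates transiently, so I wouldn't expect meaningful masking. Any enzyme left behind would mainly continue dephosphorylating the treated coverslip.

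You should therefore see bright puncta or lines at cell contacts without enzyme, and markedly weaker junctional staining with it, probably approaching the secondary-only background. The junctions themselves should still be there, with the phospho-epitope removed. Making up the reaction in the supplied buffer and water would give you more margin, and it is the first thing I'd change if appreciable staining remains.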